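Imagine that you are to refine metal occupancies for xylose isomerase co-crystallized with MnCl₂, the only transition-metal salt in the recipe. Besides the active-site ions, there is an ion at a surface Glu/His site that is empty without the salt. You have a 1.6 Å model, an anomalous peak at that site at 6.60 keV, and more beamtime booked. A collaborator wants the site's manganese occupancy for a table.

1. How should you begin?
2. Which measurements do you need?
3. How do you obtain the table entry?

**Answer 1.** Most people would place manganese in the density and refine its occupancy. That credits manganese with the electrons of any other metal present. A site that fills only with manganese salt may also hold zinc that no one added, and the peak at 6.60 keV does not exclude it. Begin by checking which metals this crystal contains, with an X-ray fluorescence spectrum excited at about 12 keV. If only manganese appears, confirm it at its edge and refine as usual.

**Answer 2.** If zinc appears, you must establish where it is, because the fluorescence could come from another site or from the surrounding liquid. Find the edges by fluorescence scans. On a single crystal, collect anomalous data at about 9.60 and 9.70 keV for zinc, and 6.50 and 6.60 keV for manganese. Add a similar pair for any other metal in the spectrum.

Both members of each pair are essential. Manganese still scatters anomalously at the zinc edge, and heights in σ depend on each dataset's noise, so even a taller peak at 9.70 keV could come from a site holding mostly manganese. An element is identified by the jump across its own edge.

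**Answer 3.** Calculate all the anomalous difference maps with the same phases and resolution, and put their peaks on a common scale. Try well-ordered sulfurs first:

A = f″(S) × site peak / mean sulfur peak

Here f″(S), sulfur's anomalous scattering factor, is about 0.8 electrons near the manganese edge and 0.4 near the zinc edge. Then estimate each metal's occupancy from its own pair:

q ≈ (A above − A below) / Δf″

For either metal, Δf″ is about 3.4 electrons, so a jump of 1.7 electrons would mean about half occupancy. This estimate rests on weak sulfur peaks and has not been validated, so quote it in round terms.

If only the manganese edge gives a jump, refine the site as manganese and tabulate that occupancy. If both do, model a mixed site and give your collaborator an approximate occupancy for each metal.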